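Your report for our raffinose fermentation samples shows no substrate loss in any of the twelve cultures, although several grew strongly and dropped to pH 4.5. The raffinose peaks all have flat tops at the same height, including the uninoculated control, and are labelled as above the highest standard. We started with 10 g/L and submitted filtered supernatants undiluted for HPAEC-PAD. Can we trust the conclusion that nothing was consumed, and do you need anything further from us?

No, please disregard that conclusion. The flat tops show that the detector was saturated, and we should not have reported substrate loss from peaks above our highest standard. HPAEC-PAD typically measures in the mg/L range, so a culture could have consumed most of the 10 g/L and still given the same peak height as the control. The samples need rerunning, as those peaks cannot be rescued by reintegration.

We would first run the uninoculated control and one strongly growing culture at 1:100, 1:1,000 and 1:2,000 in ultrapure water. At 1:1,000, untouched raffinose will be 10 mg/L, which should suit a calibration of roughly 0.5 to 20 mg/L. We would then run all twelve at the best dilution, with blanks to check carryover and a spiked sample to check recovery, repeating any depleted samples at a lower dilution. Consumption would be calculated against the measured control and issued in a corrected report.

The growth and fall to pH 4.5 suggest that several cultures did use raffinose, provided the medium had no other fermentable sugar. We would also run melibiose, sucrose, glucose, galactose and fructose standards, because some strains remove only the fructose and leave melibiose behind. Raffinose loss alone would then overstate how much sugar they used.

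In case our remaining material is insufficient or has not stayed frozen, please send about 0.5 mL of each filtered supernatant and the uninoculated control, frozen and undiluted. Time-zero samples and no-sugar culture controls would help if you have them, along with the medium recipe, sampling times, and final OD and pH readings. Keep your own aliquots at −20 °C or below, since enzymes pass through filters and can keep breaking down raffinose.

You should only need to repeat the fermentations if no properly stored supernatant remains. In that case, take a time-zero sample from each culture and freeze everything straight after filtering.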